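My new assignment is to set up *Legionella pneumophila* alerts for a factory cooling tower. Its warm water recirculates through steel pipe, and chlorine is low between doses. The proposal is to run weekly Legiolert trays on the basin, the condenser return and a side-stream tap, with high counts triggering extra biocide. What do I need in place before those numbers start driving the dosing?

First I need evidence that a positive well means the same thing at each tap. Location-specific false positives, enough to saturate trays repeatedly, are known from a lone port on a PVC plumbing loop given copper and silver. A tower has different flora and its samples get different pretreatment, so I can't assume the same here. Still, dosing on color alone could have us chasing the wrong organism.

Checking just the basin is tempting, but it would tell me only about the basin. I'll have trays from all three locations held back and randomly select five to ten positive wells from each for *L. pneumophila* qPCR. Tower water may inhibit the reaction, so I need a spiked aliquot, and a repeat after dilution or cleanup if it fails.

Later trays get the same check if they are saturated, odd or would trigger dosing, though urgent protective action won't wait.

I'll tie alerts to counts only where wells confirm consistently. Wherever they fail with a good spike, I'll keep confirming and let plates and confirmed results guide the biocide.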